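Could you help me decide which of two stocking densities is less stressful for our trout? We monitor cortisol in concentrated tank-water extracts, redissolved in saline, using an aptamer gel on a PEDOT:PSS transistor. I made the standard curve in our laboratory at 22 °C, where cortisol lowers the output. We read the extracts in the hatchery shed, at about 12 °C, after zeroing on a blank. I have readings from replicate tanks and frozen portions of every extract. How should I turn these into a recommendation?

Establish how your sensor responds at 12 °C before comparing densities, because the ranking could be backward. Neutral cortisol is detected through the rearrangement it causes in the aptamer. Cooling changes the aptamer's resting shape, so binding might now raise the output or leave it unchanged. Your blank cannot reveal that. Evidence at such low temperatures is lacking, so test directly.

1. Titrate the same device in your saline at 8, 12, 16 and 22 °C. Start from a settled baseline, give each ascending standard about 15 minutes, and include triplicates and a nonbinding strand.
2. For each temperature, fit the change S, with its sign, to S = Smax·c/(K + c), where c is concentration.
3. If the response is reproducible and steady around shed temperature, recalculate readings below saturation as c = K·S/(Smax − S), using the 12 °C constants.
4. If it fades there, reread your frozen portions at a controlled temperature with a strong, calibrated response. Flat readings would not have meant calm fish.
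5. Then correct for extraction, biomass and water flow, and compare densities with tanks as your replicates.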